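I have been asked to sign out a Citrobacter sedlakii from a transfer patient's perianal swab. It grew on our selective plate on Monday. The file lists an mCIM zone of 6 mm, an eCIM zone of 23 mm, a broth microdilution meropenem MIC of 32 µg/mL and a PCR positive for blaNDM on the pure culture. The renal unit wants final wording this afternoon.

The species makes me pause, because its chromosomal serine enzyme, SED-1, may consume meropenem in a dense suspension, and EDTA may imitate enzyme inhibition by suppressing susceptible cells. That concern applies when MICs and gene results are missing or disagree with the zones. This isolate is resistant at the standard inoculum and carries blaNDM, which accounts for both tests. The 17 mm gain meets the usual 5 mm criterion, and further inhibitor work is unnecessary. I will report an NDM metallo-β-lactamase producer and tell the unit to continue contact precautions.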